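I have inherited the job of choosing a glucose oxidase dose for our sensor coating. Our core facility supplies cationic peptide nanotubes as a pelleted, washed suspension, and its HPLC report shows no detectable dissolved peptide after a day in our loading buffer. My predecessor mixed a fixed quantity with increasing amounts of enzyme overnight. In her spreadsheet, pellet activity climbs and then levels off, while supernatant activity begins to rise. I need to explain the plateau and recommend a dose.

Most people would first read this as a surface filling up and choose a dose near the bend. I think that is right. I would worry about the peptide itself if the enzyme had met freshly dissolved powder or tubes that were still growing, because loose monomers can inhibit an enzyme that tolerates the finished structure. Our tubes arrive assembled and washed, and they release no detectable peptide over the loading period. Another round of assembly and purification would have nothing to remove.

I will therefore treat this as an ordinary binding curve. For each dose, I will subtract supernatant protein from protein added, divide by the mass of tubes, and plot that against the unbound enzyme concentration. The plateau estimates capacity. Alongside it I will plot recovery, which is total pellet activity divided by the activity of a matching tube-free control.

I will recommend the lowest dose that brings pellet activity close to its maximum, then confirm it on a second delivery. Adding more would mostly send working enzyme down the drain.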